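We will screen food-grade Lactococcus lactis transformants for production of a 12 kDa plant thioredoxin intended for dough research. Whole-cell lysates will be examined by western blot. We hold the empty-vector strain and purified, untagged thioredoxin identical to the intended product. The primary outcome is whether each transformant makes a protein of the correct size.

Size will be judged against thioredoxin added to empty-vector lysate, because lysate can retard a small protein and make a correct product look too large beside pure material. We will prepare this mixture before adding sample buffer, matching growth conditions, cell equivalents and approximate band intensity. Starting with the first blot, it will run alongside pure thioredoxin, transformants and plain empty-vector lysate. Bands will qualify if they match the mixture and are missing from the plain lysate. Slowing is not established for this system, so the two standard lanes will test for it.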